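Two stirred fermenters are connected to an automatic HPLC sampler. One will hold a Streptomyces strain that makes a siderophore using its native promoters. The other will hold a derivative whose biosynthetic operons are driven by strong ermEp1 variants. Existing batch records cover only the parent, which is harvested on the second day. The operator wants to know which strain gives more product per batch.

Compare each strain at its own plateau, sampling triplicate runs every 12 h for at least 96 h, and more often between 12 and 30 h. Product accumulates only during synthesis, so, ignoring losses, titer ≈ rate × (time − onset) until synthesis stops. Promoter strength and operon balance affect rate, but establish neither onset nor duration. These replacements can start production half a day later and extend it by days. A second-day reading can therefore reverse the final ranking. Evidence for that delay is limited, so bracket onset between your last negative and first positive samples.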